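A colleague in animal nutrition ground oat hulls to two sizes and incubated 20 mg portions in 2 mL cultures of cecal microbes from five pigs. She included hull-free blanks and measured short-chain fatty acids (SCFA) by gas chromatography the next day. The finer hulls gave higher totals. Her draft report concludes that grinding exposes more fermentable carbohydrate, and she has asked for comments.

The conclusion needs another control. Her blanks lack both food and particles, so they cannot separate the two. Even indigestible particles can lift SCFA a little, with small ones doing more, possibly by offering attachment sites.

She should repeat the incubation alongside washed glass beads of both hull sizes, at several loads from 0 to 500 mg. Above all, the bead tubes and their bead-free controls need the same fermentable carbon, since starved cultures would give a misleading negative. She can use 5% glucose, where the effect can persist at 24 hours despite abundant sugar and acidification. A second concentration matching the hulls' SCFA yield is a sensible but untested precaution.

She should then fit SCFA ~ bead size + bead mass + (1 | pig) and compare the size gaps for beads and hulls at similar surface area. For spheres, area = 6 × mass / (density × diameter). Any subtraction is rough, because shape, surface chemistry and carbon supply differ. Laboratories disagree about this effect, so she must establish whether her pig communities show it.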